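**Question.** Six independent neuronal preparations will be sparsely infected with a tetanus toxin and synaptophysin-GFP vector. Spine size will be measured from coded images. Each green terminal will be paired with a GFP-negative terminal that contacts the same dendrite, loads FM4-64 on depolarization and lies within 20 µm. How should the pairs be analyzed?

**Model answer.** Observer bias is the obvious worry, but coding the images deals with it.

A subtler concern is that controls lack a label, and detection limits tend to pass off weak positives as negatives. The toxin can destroy the release protein VAMP2 without visible GFP, so silent neighbors can dilute the effect at any cutoff. Ordinarily, one would use green synapses in reporter-only sister cultures instead.

That error requires missing fluorescence to be the only evidence of activity. Here every control also takes up FM dye, which demonstrates vesicle recycling, so a silenced terminal cannot qualify. The neighbor comparison stands. Calculate the difference within each pair, average by coverslip and then by preparation, and report the mean and confidence interval across the six preparations.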